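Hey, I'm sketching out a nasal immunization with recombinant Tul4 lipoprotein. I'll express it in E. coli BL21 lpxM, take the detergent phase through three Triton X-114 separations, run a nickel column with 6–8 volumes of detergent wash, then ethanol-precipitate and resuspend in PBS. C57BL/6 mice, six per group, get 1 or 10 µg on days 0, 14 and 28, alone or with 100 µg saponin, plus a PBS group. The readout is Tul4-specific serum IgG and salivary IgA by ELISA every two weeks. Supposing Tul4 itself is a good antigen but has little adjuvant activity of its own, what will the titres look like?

Let's follow Tul4 and whatever travels with it. Triton X-114 collects both lipoprotein and endotoxin, so those separations don't clean it up. The nickel column does, holding Tul4 while detergent washes out much of the endotoxin, though 6–8 volumes will leave some. Ethanol then mainly removes detergent.

Could that remainder act as an adjuvant? The lpxM strain makes penta-acylated lipid A, which is weaker, although mice still detect it. Strong nasal adjuvant effects from attenuated lipid A generally take roughly microgram doses. Even 1 percent contamination gives us only 10–100 ng, so we might see a small lift at the high dose, but hardly a match for saponin.

We could also lose lipidated Tul4 as insoluble material in PBS, so we should measure protein after resuspension, along with endotoxin.

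On your assumption, we expect PBS to stay at background and Tul4 alone to give low serum IgG, mostly at 10 µg after boosting, with little salivary IgA. With saponin, IgG should climb after day 14 and peak around day 42, roughly ten- to a hundredfold higher, with clear salivary IgA and the 10 µg group leading. If Tul4 alone did respond strongly, we'd first question the assumption, since its lipid anchor can stimulate TLR2.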